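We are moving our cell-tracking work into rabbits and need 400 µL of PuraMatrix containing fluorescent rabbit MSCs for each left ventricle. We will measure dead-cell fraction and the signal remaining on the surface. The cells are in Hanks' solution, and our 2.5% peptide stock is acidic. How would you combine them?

Use the peptide without neutralizing it. NaOH causes clumping and extra cell death, and sonicated clumps come off a beating heart even when they adhere to glass. Make 144 µL of sonicated stock up to 200 µL at about 10% sucrose. Just before application, mix with 200 µL of your suspension, giving 0.9% peptide at pH 4–5. Rat and human MSCs tolerate this for an hour, but rabbit cells need checking. Stain against saline controls at 10 and 60 minutes, and inspect the heart for retained signal an hour after closure.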